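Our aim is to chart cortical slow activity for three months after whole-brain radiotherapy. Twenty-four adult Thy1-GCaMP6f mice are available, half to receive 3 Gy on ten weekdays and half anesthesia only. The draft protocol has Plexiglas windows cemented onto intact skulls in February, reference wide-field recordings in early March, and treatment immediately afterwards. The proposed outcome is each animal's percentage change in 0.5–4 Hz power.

The February windows would be sitting in the March beam. Such a course can impair the clarity of the Plexiglas and cement assembly, lowering apparent power even if neurons are unaffected. Reference recordings and anesthesia controls involve only unexposed windows, so they cannot separate the two explanations. We therefore adopt this plan.

1. Randomize and treat the mice before any surgery, counting the last fraction as day 0.
2. Attach windows in both groups around days 7–14, an unvalidated interval that depends on scalp condition and weight.
3. Allow recovery and a week of head-fixation training, then image everyone near days 28, 56, and 84.
4. Log raw fluorescence, reflectance, and vessel sharpness with unchanged settings, and correct fluorescence for hemoglobin absorption.
5. Replace percentage change with the between-group difference in log delta power at each visit, treating mouse as a random effect.

A drop confined to certain frequencies above the noise floor will favor biology, while a uniform drop will prompt scrutiny of the optics. Because the window problem is poorly characterized, we will report the optical checks alongside the outcome.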